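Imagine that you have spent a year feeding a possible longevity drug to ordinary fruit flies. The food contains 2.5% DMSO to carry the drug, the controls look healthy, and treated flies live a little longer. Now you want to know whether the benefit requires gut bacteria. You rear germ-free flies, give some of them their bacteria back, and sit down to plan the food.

Cut the DMSO to about 0.25% first, using stocks at 400 times the dose. At 2.5%, solvent that ordinary flies tolerate can kill germ-free adults and bury your drug's benefit. A no-solvent control would merely tell you afterward that the experiment was wasted. You keep comparability by rerunning the ordinary flies at the lower level.

Even that level needs a germ-free pilot, since its safety is unproven. Then compare vehicle with no solvent in every group, including the recolonized flies. Interpret the drug only once those controls agree.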